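Protease researchers tend to assume that a catalytic mutant has lost only the ability to cut. In an intramembrane protease, however, the catalytic residues can also grip and shelter an intact partner. The partner's decline in the mutant is then wrongly blamed on lost cleavage.

Immunologists make a similar assumption when they close a hole in HIV's sugar shield to identify antibodies against it. The mutation can shut out antibodies to an adjacent surface too, inflating the count. Both supposedly selective changes have a second casualty, which a different mutation can expose.

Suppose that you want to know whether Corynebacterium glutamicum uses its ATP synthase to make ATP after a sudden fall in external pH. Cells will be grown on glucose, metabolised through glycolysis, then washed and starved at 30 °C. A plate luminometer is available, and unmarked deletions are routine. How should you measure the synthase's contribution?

Any deletion used as a blank carries the same assumption of selectivity. The synthase is your target, as cleavage and the hole were, and glycolytic ATP production is the possible second casualty. Losing it could enlarge the synthase's apparent contribution.

Treat this as a possibility to check in Corynebacterium. In starved Zymomonas, deleting the F1 head can flatten the acid response but also weaken ATP production from glucose, whereas deleting the FO channel can spare glucose use and part of the acid response. With the mechanism unknown, you cannot pick a clean mutation from structure, or trust a trace because it is flat.

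1. Prepare wild type and both deletions under matched conditions.
2. Pulse separate portions of every starved batch with acid, mock solution and glucose, starting at 5 mM.
3. Compare mock-corrected glucose responses first.
4. Subtract acid responses only for mutants that match wild type on glucose. If none does, report no percentage.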